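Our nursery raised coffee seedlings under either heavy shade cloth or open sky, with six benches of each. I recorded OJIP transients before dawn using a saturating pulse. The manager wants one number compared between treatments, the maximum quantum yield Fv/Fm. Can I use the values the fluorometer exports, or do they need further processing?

You can use the exported values. Extra processing matters when sun and shade plants are compared on fluxes per reaction centre, because those come from the initial slope, which is flattened when photosystems share excitation. Fv/Fm uses only the starting and maximum fluorescence, so a connectivity correction leaves it unchanged.

Confirm that both treatments were measured with the same settings, and take Fv/Fm = (Fm − F0)/Fm as usual. Average the seedlings within each bench, compare the two sets of six means, and give your manager the difference with its confidence interval.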